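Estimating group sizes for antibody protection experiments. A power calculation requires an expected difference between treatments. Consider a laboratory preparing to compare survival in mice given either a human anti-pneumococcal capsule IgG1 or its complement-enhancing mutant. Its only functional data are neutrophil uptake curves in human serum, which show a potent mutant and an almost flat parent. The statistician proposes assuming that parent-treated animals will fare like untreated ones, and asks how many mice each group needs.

That assumption risks making the groups too small. A parent nearly inactive in human serum can drive phagocytosis with mouse complement and protect mice. Before calculating, titrate both antibodies with human neutrophils in 2.5% serum from the recipient strain, including heated controls (56°C, 30 minutes). If the gap narrows, power the experiment for a smaller survival difference. The evidence covers one antibody family, and uptake cannot be converted into survival, so estimate the difference in a pilot that includes the parent at the mutant's dose and about threefold higher.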